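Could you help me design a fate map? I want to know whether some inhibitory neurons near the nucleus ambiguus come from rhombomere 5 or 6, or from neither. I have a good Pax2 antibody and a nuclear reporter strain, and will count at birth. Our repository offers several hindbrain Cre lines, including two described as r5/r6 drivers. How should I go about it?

To answer "neither", you must trust that a driver reaches everything in its description. Tools often reach only part of a population, and the remainder then drops out of the result. In cells given several premixed plasmids, for instance, one marker is taken to vouch for all, yet many marked cells fail to express the full set, for unknown reasons.

A line's description vouches for two whole segments in much the same way, and any territory that it skips would wrongly be scored as "neither".

So the choice matters. TgHoxa3-Cre misses caudal r6, whereas MafB-Cre covers it. Make MafB-Cre your main test, and separately cross TgHoxa3-Cre and Egr2-Cre (r3 and r5) to the same reporter. Map their domains at about E11.5, then score the labelled fraction of your neurons in each animal. Labelling by all three indicates r5, and by all but Egr2-Cre, rostral r6. MafB-Cre alone suggests caudal r6, once late Cre expression is excluded. Answer "neither" only if MafB-Cre, with verified coverage, leaves them unlabelled.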